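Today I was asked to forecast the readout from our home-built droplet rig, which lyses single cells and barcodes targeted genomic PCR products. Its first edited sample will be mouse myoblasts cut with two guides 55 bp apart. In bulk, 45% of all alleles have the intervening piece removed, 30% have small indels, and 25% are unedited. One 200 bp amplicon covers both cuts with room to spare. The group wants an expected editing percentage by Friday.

My instinct says 75%, but surviving primer sites don't guarantee detection. The excision leaves just 145 bp, and droplet amplicon assays can undercount deletions beyond about 40 bp when products get that short. I'll forecast from the small indels, 75% − 45% = 30%, and size the run for that, labeling it as detectable editing. The evidence is slim and may not carry over to our rig, so I'll put one batch through both assays and compare deletion lengths. I'll raise the forecast only if the excision shows up.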